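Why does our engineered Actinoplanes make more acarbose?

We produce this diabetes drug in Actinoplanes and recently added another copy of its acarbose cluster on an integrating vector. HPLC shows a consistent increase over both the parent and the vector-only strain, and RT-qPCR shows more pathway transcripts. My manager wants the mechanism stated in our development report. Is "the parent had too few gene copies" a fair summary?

It is premature, because you changed where the cluster sits as well as how many copies there are. Either could raise transcription, and the vector-only strain covers just the backbone and disruption of the insertion site.

The deciding control carries one cluster, at the new site only. Delete the native cluster, including any regulatory genes your construct carries, and confirm that acarbose disappears. Integrate the same construct, making sure its sequence matches the parent's. Check copy number and junctions, since secondary insertions can occur. Then ferment several independent clones of each type with the parent and compare their distributions.

If the relocated strain performs like the vector-only strain while two copies do better, your summary is supported. If it performs like the two-copy strain, moving the cluster is enough, though precursor supply could be limiting both. An intermediate titer points to both causes.

Either extreme is possible. The evidence from Streptomyces is sparse and mixed across labs, so check it in Actinoplanes. If you only need more acarbose, keep the strain and report the mechanism as unresolved.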